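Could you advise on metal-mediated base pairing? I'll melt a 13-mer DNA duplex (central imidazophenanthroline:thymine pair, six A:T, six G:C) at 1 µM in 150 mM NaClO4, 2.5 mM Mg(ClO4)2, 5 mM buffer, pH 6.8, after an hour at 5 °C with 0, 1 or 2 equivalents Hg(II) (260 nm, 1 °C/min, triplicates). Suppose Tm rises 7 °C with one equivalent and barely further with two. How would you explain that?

A higher melting temperature means that Hg(II) binds the duplex more favourably than the separated strands. The central pair offers an obvious site, since imidazophenanthroline supplies two chelating nitrogens and the opposing thymine can lose its N3 proton to bind mercury, as it readily does near neutral pH. Perchlorate coordinates weakly and leaves the metal available.

If that assignment were wrong despite reproducible curves, the likeliest reason would be that absorbance at 260 nm does not locate the metal. Six other thymines are present, and mercury could bind them or bridge them in a hairpin or self-paired strand. However, binding within the duplex would mean breaking sound A:T pairs, while rearrangement would sacrifice much of a twelve-pair helix for about one mercury bridge per duplex. Such binding would tend to lower, broaden or split the transition, and its effects should grow with the second equivalent. A 7 °C rise that levels off at one equivalent fits this poorly.

The plateau could also mislead if the mercury available differed from the amount added, since micromolar metal can be lost to surfaces or complexing impurities. Substantial loss would leave sites empty at one equivalent, though, so the second would produce a clear further rise. Its small effect argues that the site is already nearly full, although three ratios give only an approximate stoichiometry.

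The best explanation is that one Hg(II) binds tightly at the central pair, forming an imidazophenanthroline–Hg(II)–thymine base pair through the chelating nitrogens and deprotonated N3. This bridge joins the strands at an otherwise weakly paired position and accounts for the 7 °C gain, while the second equivalent finds no comparable stabilising site. The coordination geometry remains an inference from the chemistry. A matching duplex with a central A:T pair, which should show little or no stabilisation, would strengthen the assignment of the site.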